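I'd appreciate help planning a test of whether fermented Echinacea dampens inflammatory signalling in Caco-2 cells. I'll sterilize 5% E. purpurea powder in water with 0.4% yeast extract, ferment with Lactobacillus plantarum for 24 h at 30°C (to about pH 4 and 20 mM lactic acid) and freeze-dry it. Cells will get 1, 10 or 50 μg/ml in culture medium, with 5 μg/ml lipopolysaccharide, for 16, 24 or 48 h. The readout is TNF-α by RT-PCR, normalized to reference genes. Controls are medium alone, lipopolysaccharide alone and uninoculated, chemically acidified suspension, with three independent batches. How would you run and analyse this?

Normalized TNF-α mRNA could fall through injury as well as immune modulation. However, 20 mM lactic acid is 1.8 g/l among roughly 55 g/l of solids, so the top dose supplies only about 20 μM, negligible in buffered medium. Crude Echinacea at 50 μg/ml is also unlikely to harm Caco-2 cells, and reference genes correct for modest differences in cell number. A parallel viability measurement is sufficient.

The other concern is the size of the response available to suppress. Caco-2 cells express little TLR4 and MD-2, so even this high lipopolysaccharide dose may give only modest induction. The planned medium and lipopolysaccharide controls reveal this directly and are worth running first. If induction is absent, IL-1β is a suitable substitute.

The design can proceed with matched passage, differentiation and serum, adding preparations and lipopolysaccharide together. Use DNase-treated RNA and confirm stable reference genes. Analyse ΔCt by preparation, dose and time, with batch as the replicate, and report fold changes against time-matched lipopolysaccharide alone. An inactive preparation should match that control. Equal suppression by fermented and acidified preparations indicates an effect of the starting material, while greater suppression by the fermented one supports a contribution from fermentation, including the bacteria themselves.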